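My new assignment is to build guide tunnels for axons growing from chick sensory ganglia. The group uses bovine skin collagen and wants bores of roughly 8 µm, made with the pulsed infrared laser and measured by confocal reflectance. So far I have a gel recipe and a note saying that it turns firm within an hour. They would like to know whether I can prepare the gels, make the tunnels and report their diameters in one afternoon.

A firm gel may still be unready. The laser opens each tunnel with a bubble, and newly set collagen tends to close again when the gas goes. I will therefore plan on about 24 hours of hydrated ageing before writing. That figure rests on limited evidence for 4 mg/ml rat-tail collagen, so our bovine material needs its own check. I will write identical tunnels in fresh, day-old and two-day-old gels and measure only after every bubble has cleared. We will adopt the earliest age that reliably leaves open bores passing 0.5 µm beads.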